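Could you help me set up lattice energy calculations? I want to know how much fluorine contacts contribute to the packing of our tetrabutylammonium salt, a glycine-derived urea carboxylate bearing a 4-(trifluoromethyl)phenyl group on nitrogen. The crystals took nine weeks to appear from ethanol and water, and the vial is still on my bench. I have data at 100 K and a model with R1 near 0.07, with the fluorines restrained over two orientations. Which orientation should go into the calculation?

Use neither until you have shown that the crystal contains fluorine. During weeks in aqueous ethanol, the aryl CF₃ of a salt like yours can become a carboxylic acid. Split, restrained fluorines can conceal the ten surplus electrons, and your calculation would then assign energies to contacts that do not exist. The precedent is slim and the rate unknown, so test your own sample.

1. Save the liquor, spare crystals and starting solid. Run high-resolution negative electrospray mass spectra on each, washing the crystals first because they may differ from the liquor. Conversion lowers the mass by 23.998 Da. If fluorine NMR is available, check whether the signal near −60 ppm has gone.

2. Delete all the fluorines, refine the remainder and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl. Three peaks about 106° apart at 1.33 Å, or a ring of density, indicate CF₃. The bond to the ring is about 1.49 Å either way.

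3. For carboxyl, refine two unrestrained oxygens. Expect about 1.21 and 1.31 Å for an acid, or 1.25 Å twice for a carboxylate. Place the proton using these lengths, the map and O···O contacts of 2.5–2.7 Å. Recount the cations and revise the formula, since hydrolysis releases acid. A misplaced proton would also spoil your energies.

4. Restore the two CF₃ orientations only if fluorine is supported. Consider a mixture only if the washed crystals contain both species.

5. Export coordinates once the map is flat, the displacement parameters are sensible, the charges balance and the mass matches.

If CF₃ survived, calculate each orientation separately. Otherwise, report this structure as a different compound, and try growing the parent quickly from fresh solid in dry solvent to answer your packing question. Recheck any stored solutions of its analogues before using them.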